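Removing one substance can disturb another that affects the same measurement.

Potassium iodide, applied repeatedly to Arabidopsis buds to clear hydrogen peroxide, also raises the superoxide signal in petals, for unknown reasons. Altered cell shape could therefore reflect a change in either oxidant.

Catalase is added to honey to learn how much antibacterial activity comes from peroxide. It also weakens inhibition by methylglyoxal, another ingredient, so peroxide's share can be inflated. The two cases share an ambiguity, though not necessarily a mechanism.

**Worked case**

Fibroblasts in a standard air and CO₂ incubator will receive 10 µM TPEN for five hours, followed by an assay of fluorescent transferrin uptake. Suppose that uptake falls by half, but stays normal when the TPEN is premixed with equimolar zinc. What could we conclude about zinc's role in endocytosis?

This is again a subtraction, which assigns every consequence of a treatment to its advertised target. Copper occupies methylglyoxal's position, and any help it gives endocytosis would be scored as zinc's.

Oxygen lets TPEN strip firmly bound Cu(I) by converting the captured ion to Cu(II). TPEN filled with zinc cannot do this either, so the result shows only that empty chelator is required.

Repeat with vehicle and TPEN beside 10 µM PSP-2, a permeant Cu(I)-selective chelator, both free and loaded with equimolar Cu(I). Check viability. If only the free form of PSP-2 lowers uptake, report that copper is implicated and that TPEN's effect cannot be assigned to zinc.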